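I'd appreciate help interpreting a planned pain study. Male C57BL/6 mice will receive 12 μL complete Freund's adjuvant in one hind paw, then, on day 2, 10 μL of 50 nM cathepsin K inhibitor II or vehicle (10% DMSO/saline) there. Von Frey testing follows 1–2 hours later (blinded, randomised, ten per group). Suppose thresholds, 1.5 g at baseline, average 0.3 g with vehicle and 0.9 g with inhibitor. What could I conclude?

You could conclude that the locally injected inhibitor partly relieves established inflammatory mechanical hypersensitivity in male mice, provided the difference holds statistically. It recovers 0.6 g of the 1.2 g lost, or half on the gram scale.

Numbing of normal touch would also raise thresholds, but it is implausible at this dose. You are giving only 0.5 pmol, at 50 nM before dilution in tissue, whereas local anaesthetics are injected at millimolar concentrations. Both groups share the DMSO and injection, and blinding and randomisation protect the comparison. The result would support a contribution of local cathepsin K activity to the hypersensitivity at 1–2 hours after dosing.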